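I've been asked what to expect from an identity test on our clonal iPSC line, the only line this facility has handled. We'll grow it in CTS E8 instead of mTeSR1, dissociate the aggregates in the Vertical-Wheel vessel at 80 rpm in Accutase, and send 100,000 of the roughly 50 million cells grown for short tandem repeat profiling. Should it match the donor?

I'd be describing a whole population from the part that survives collection. That misleads when the answer depends on how much disappears, or on which part. Head motion averaged over a brain scan's retained frames looks too mild for just that reason.

Stirred harvest after a medium change can likewise remove 30–70% of cells, probably by shear, while viability looks good. To judge yield, I'd need a gently dissociated pre-harvest count.

But fragile and sturdy cells from this clone have the same donor. Losing either cannot change whose DNA we send, and even a 70% loss leaves millions to spare. I expect a match, and will harvest and submit the sample as planned.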